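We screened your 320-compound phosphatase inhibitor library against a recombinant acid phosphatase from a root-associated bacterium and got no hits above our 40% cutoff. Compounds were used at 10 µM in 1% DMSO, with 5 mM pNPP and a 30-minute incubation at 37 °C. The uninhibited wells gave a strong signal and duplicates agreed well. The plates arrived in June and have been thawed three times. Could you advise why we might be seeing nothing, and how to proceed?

The likeliest explanation is that the assay conditions hid moderate inhibitors. Many bacterial acid phosphatases have a Km for pNPP well below 5 mM, so the substrate can outcompete compounds at the active site. If yours were 0.5 mM, for example, a competitive inhibitor with a Ki of 5 µM would give only about 15% inhibition. Measure Km in your screening buffer and rescreen at about that concentration.

The strong signal may also mean that the reaction or the reader had reached a plateau, which masks inhibition while giving excellent duplicates. Run a time course at several enzyme dilutions, and choose one that stays linear for 30 minutes, uses under 10% of the substrate and reads below about 1 absorbance unit after the NaOH stop.

The quickest check is to titrate a known inhibitor under both the old and new conditions. Vanadate or molybdate is a good choice, or EDTA for a metal-dependent class B or C enzyme. A much lower IC50 under the new conditions shows that the first screen was insensitive. It is also worth ranking your existing data and retesting anything more than three standard deviations below the DMSO controls.

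For the rescreen, use 30 to 50 µM compound with matched DMSO, a 15-minute preincubation and 0.01% Triton X-100 to limit aggregation artefacts. Include compound blanks without enzyme, and aim for a Z′ above 0.5. Three thaws are unlikely to have spoiled a whole library, but bring the plates to room temperature sealed, then mix, spin and check for precipitate.

Unless only acidic conditions matter for your application, also run the rescreen in Tris at pH 8. With class B and C enzymes, a compound can look weak or even stimulate at the acidic optimum yet inhibit at pH 8, though how often is unclear. Remeasure Km there, add enzyme or time if the reaction is slow, and keep compounds that reproducibly inhibit relative to the DMSO controls at either pH.

If the controls work and there are still no hits, the library may simply not suit your enzyme, since most established phosphatase inhibitors were developed against mammalian signalling enzymes. Testing a few compounds against their annotated target would confirm that the stocks are active. I would then try nonhydrolysable substrate analogues, such as phosphonates, or a broader diversity or fragment library.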